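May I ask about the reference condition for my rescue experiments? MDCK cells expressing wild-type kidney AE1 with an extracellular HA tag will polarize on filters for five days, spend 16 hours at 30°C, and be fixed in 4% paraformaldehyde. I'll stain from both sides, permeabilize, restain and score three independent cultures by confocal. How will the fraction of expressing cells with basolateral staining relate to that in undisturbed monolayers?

Let's line up our reference against an undisturbed monolayer. With the same construct, filters and staining, the difference is 16 hours at 30°C, so we need to ask whether cooling changes either where the protein sits or our ability to see it.

Could it open tight junctions? If polarity collapsed, kAE1 could spread apically, and that error wouldn't cancel against warm cells. But after five days the junctions are established, and 30°C is mild cooling that MDCK monolayers tolerate well. We would need widespread loss of the boundary between membrane domains to change the score. A small change in permeability wouldn't do it, particularly as we stain from both sides and assign location by confocal. No glycerol or DMSO is described for this condition, so osmotic or solvent damage doesn't enter.

Could slower trafficking empty the surface? Delivery will slow, but the strong blocks in Golgi and ER export occur at around 20°C and 15°C. Internalisation and degradation slow too, and we begin with wild-type protein already at the basolateral membrane. Since we count positive cells, even a moderate change in surface amount would move few cells across the threshold. Antibody access through the filter should also be the same at both culture temperatures once the cells are fixed.

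We should expect about the same fraction as in undisturbed monolayers, with most expressing cells showing basolateral staining and little or no apical signal. That makes this a sound reference for mutants given the same 30°C treatment.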